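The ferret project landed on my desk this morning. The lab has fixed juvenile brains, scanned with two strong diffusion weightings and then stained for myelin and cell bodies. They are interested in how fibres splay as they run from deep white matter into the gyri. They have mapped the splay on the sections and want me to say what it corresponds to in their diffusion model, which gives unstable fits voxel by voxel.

My instinct is to regress on splay, but myelin probably thins along that same route. Splay and lower axonal fraction both reduce anisotropy, and only the latter moves the spherical mean. Even a little leakage from density could have me confidently announcing that extra-axonal space replaces axons in the gyri.

So I will check the correlations, then put centred dispersion and area fraction from both stains into one regression, with an intercept, predicting l=0 and l=2 per shell. My Δy is the adjusted splay slope times splay's 0.1th to 99.9th percentile range, with covariance C from bootstrapped voxels.

I need roughly 20,000 draws from priors for immature fixed tissue to learn each parameter's or fraction swap's derivative mean μ and covariance Σ at baseline. I can then rank candidates by N(aμ, a²Σ + C), integrated over signed size a and normalised.

This has hardly been tested across species, so I will compare with the splay-only answer and see whether the winner really fits. Young brains also have many unmyelinated axons, which my adjustment cannot reach.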